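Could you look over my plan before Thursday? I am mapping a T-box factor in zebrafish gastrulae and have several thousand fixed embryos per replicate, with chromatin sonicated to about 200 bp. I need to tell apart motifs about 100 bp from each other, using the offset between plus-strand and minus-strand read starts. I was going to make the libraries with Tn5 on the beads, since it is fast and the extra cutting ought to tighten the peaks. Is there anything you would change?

You would probably get blurrier positions and misassign some motifs. On-bead tagmentation can favor longer fragments and scatters both strands' starts to both sides of the factor, spoiling the offset you need.

You have ample material, so use ligation. Elute, reverse crosslinks, purify, end-repair, A-tail and ligate adapters to the sonicated ends, keeping short inserts. Place each site midway between its plus-strand and minus-strand modes.

Few factors have been examined this way, so confirm strand separation at isolated motifs, and measure your error there before trusting 100 bp distinctions.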